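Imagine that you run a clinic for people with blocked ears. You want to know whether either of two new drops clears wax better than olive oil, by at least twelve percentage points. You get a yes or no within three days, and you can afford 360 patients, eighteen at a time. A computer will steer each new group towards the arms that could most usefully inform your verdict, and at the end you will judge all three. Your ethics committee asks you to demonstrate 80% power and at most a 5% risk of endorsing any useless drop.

Let's see what the computer does. Each arm gets a Beta(1 + cleared, 1 + not cleared) posterior. There are four verdicts: neither drop beats oil by the margin, only the first does, only the second does, or both do. Call the probability of the likeliest verdict P. For each allowed set of continuing arms, predict the next group's outcomes with the beta-binomial, average the updated P, and subtract today's P. The set with the biggest gain continues. That is dropping by expected loss.

You might say that 360 patients and one final rule must give the same error however you allocate them. Expect more false positives instead. Suppose an ordinary drop starts brilliantly. The computer considers it settled and sends patients elsewhere, so nothing corrects the fluke, and that drop can still win. Or oil starts badly, gets set aside, and makes both rivals look good. That account is probable rather than tested, but you can check the inflation yourself by simulation.

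So work in order. First, simulate all 360 in one stage. You need enough power with some type I error left over, or you must rethink the size or margin.

Second, and this is the step to remember, turn dropping on, hold the total fixed, and make all arms identical. Push the first look back eighteen patients at a time until familywise error meets 5%. Don't be surprised if that takes about a third of your patients.

Third, check power with a real benefit, recording each stage's gain and best verdict under both scenarios.

Fourth, replay those records, stopping whenever the gain is at most C/Q, the cost of a stage over the loss from a wrong verdict. Try a grid and keep the largest value meeting both targets.

Finally, validate on 5,000 fresh runs per scenario. Simulate keeping all arms too, because unless one is far worse, dropping may save you nothing.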